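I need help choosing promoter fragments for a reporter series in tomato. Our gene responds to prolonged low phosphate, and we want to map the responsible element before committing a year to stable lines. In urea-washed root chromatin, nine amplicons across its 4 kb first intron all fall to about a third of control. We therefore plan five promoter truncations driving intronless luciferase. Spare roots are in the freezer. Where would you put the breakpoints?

Confirm that initiation changes before choosing breakpoints, because an intronless reporter would miss a splicing response. Excised introns may persist on washed chromatin. If they decay slowly, their 3'-heavy signal balances the 5'-heavy nascent RNA, and faster splicing produces your uniform drop. This is improbable in typical long mammalian introns, and the plant evidence is sparse and indirect, so test your own roots.

1. Tile total RNA with calibrated amplicons and read the control first. A downward profile means lariat degradation outruns elongation, making a rising treated/control ratio a sign of slower splicing. With an upward profile, that rise suggests faster splicing.

2. Fit both fractions' ratios with S(x) = F[(L − x)/v + 1/ks + fx/kd] for position x in length L. Estimate the changes in initiation F and processing ks, plus a shared chromatin retention f, using f = 1 for total RNA. Constrain elongation speed v independently and vary degradation speed kd.

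3. If both ratios are flat and F falls, make your truncations. If ks changes, compare constructs with and without the native intron first.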